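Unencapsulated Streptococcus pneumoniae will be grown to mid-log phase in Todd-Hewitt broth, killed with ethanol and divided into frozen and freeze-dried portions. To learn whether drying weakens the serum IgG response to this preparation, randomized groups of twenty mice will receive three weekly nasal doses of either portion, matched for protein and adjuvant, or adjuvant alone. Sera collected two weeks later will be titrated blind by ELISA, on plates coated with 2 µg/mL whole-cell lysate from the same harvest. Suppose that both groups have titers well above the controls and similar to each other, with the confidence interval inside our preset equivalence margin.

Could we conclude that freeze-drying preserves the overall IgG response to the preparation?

Similar titers could mislead you if the plates favored one group or measured something other than the response to the bacteria. Both portions and the coating come from one harvest, so strain, growth phase and antigen expression are shared. With protein and adjuvant matched and the mice randomized, drying is the only systematic difference between the immunized groups.

Broth components could be present in both the doses and the coating, adding a common signal. However, Todd-Hewitt consists largely of small peptides and nutrients, which are poor immunogens and coat plastic weakly compared with bacterial proteins. They are very unlikely to account for high IgG titers. Natural antibodies and nonspecific effects of the adjuvant would also appear in your controls, which both groups clearly exceed.

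A lysate pools many antigens, including internal ones, so a reduced response to one fragile protein could disappear in the total. That would matter for a claim about a particular antigen or about protection. Your question concerns overall IgG to a whole-cell preparation, for which whole-cell lysate is a suitable target, and there is no capsule response for it to miss.

Saturation could also make unequal responses look alike, but titrating the sera lets you compare them at dilutions where the signal still tracks antibody concentration. Three doses might bring the mice themselves near a plateau, yet that is the regimen you are testing, and an equal response there is still an equal response. Finally, a confidence interval inside a preset margin is positive evidence of equivalence, since noisy data would have widened the interval and made that test harder to pass.

Yes, with those results you could confidently conclude that freeze-drying preserves the overall serum IgG response relative to freezing, within your margin and at this dose and schedule. Go ahead as planned.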